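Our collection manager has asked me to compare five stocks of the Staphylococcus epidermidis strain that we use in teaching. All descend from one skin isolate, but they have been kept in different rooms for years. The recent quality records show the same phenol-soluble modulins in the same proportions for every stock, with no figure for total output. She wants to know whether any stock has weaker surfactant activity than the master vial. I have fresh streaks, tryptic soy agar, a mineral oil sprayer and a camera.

My first thought is to compare oil halos, but I want to be sure that they answer her question. They can mislead when isolates make different modulins. The less soluble peptides appear to linger near the colony, so a strain with plenty of activity can show a modest halo. In that situation I would pair the plates with a test of colony extracts spreading on Parafilm.

The quality records rule that concern out. Every stock makes the same mixture, so no stock can gain a wider halo by having more mobile peptides. What may vary is how much of the mixture each releases, and halos are a reasonable way to compare that. I will run the usual assay alone.

1. I will start three independent cultures of each stock and of the master, and grow them under identical conditions.
2. I will spot 5 µL of each on 1.5% tryptic soy agar from a single batch, leaving enough room that neighboring halos cannot meet.
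3. All plates will be incubated together at 37°C for 20 hours. I will note colony sizes so that I do not mistake poor growth for poor secretion.
4. I will mist each plate with mineral oil and photograph it immediately, with a ruler in the frame.
5. On each image I will measure from the border of the colony to the border of the halo.
6. I will calculate each stock's mean width and its variation among cultures, then compare it with the master. Differences within replicate error will count as ties.

If a stock grows normally but consistently gives a narrower halo, I will flag it as weaker and suggest replacing it from the master vial. My note to her will describe the values as relative surfactant activity, because halo width does not measure peptide concentration.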